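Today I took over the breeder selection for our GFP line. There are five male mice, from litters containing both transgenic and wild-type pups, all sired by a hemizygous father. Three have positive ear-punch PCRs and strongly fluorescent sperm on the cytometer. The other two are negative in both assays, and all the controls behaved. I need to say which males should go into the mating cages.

Could a sibling be responsible for these signals? That worry applies to animals such as marmosets, whose littermates share a fetal circulation and carry each other's blood cells afterwards. These are mice, which do not normally exchange blood that way, so each ear punch reports the animal's own genotype. I have no reason to add fibroblast cultures or sperm DNA tests. The routine PCR identifies three carriers, and the fluorescence agrees. I will pair those three and genotype their pups in the ordinary way.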